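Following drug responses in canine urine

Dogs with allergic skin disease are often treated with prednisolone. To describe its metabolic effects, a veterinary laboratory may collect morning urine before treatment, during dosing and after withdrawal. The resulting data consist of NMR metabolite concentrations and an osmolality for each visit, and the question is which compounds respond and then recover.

Prednisolone increases thirst and dilutes urine. Dividing by osmolality corrects for this only when a reading dilutes too, which background signals and some volatile compounds may not. An unchanging 12 µmol/L becomes 0.01 µmol/mOsm at 1,200 mOsm/kg and 0.03 at 400. It seems to rise on treatment and recover afterward.

Begin, therefore, with measurability. Verify assignments and fits in the thinnest urine, and count readings beneath the quantification limit at every visit. Limit each metabolite to visits where it is dependable. Flag and retain sporadic low readings, and handle nondetects as censored, since a fixed replacement produces the same illusion.

Next, establish that the raw concentration follows osmolality by graphing both logarithmically. A gradient near one favors division. A tight horizontal band calls for separate, undivided analysis and a recorded reason. Repeat the graph within visits, as a true increase during dosing can level the combined trend. No numerical rule has been validated, so allow for assay precision and uncertainty in the gradient.

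Finally, divide the qualifying concentrations by osmolality and model their logarithms. Reexamine any trajectory that copies inverse osmolality.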